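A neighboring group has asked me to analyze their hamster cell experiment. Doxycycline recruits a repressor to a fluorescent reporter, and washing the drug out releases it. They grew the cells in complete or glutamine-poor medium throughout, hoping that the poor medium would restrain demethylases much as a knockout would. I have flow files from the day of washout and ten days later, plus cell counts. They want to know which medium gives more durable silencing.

I need to open the washout-day files first. A nutrient change touches many processes, so I cannot treat it as a clean loss of one enzyme. In fission yeast, limited evidence indicates that low glucose reduces the anti-silencing factor Epe1 yet weakens tethered silencing before release. Whether these cells do anything similar is something I must measure.

I will set an off gate at the 99th percentile of reporter-free cells, then overlay the complete distributions from both media with a never-silenced control. Percentages alone could conceal a shifted peak.

If the starting distributions agree, retention is the day-ten off fraction divided by the washout-day fraction. I will use the counts to compare doublings too, because slowly dividing cells can look more persistent.

If they disagree, my finding is that the medium alters initial silencing, and durability stays an open question. The quotient would still compare different starting states. Should a separate off peak exist, we could sort it before washout, check its repressive marks and follow it with and without doxycycline, drawing conclusions only about that subset.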